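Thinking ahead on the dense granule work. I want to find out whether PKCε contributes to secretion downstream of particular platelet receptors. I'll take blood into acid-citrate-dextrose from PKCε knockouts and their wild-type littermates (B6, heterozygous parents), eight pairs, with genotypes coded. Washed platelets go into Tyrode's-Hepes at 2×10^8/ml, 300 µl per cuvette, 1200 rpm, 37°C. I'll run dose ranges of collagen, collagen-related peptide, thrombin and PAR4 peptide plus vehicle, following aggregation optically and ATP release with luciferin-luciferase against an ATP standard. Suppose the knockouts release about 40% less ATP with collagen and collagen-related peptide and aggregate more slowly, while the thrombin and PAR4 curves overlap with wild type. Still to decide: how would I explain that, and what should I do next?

The result would mean that PKCε supports dense granule secretion downstream of GPVI and is dispensable for the PAR4 response under these conditions. Next, measure surface GPVI, compare Syk, LAT and PLCγ2 phosphorylation after collagen-related peptide, and test whether added ADP restores aggregation.

Collagen and collagen-related peptide share GPVI, while normal thrombin and PAR4 responses argue for intact granule stores and release machinery. Less secreted ADP would explain the slower aggregation. Could other PKC isoforms have compensated? That would tend to shrink the defect, and a broad disturbance of PKC should also shift the PAR4 curves, which overlap across doses. The GPVI interpretation stands, and the phosphorylation measurements will help locate the step.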